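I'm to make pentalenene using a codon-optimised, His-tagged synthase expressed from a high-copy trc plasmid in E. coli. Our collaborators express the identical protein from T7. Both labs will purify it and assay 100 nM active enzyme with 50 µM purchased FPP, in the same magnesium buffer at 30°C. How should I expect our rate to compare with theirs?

My product depends on one enzyme, and I'm using the weaker of two expression systems. That matters when a cell has to make enough catalyst to keep up with its own supply line. If it falls behind, the intermediate collects and may slow the steps that make it. In E. coli with an added mevalonate pathway, trc can cost about two-thirds of the pentalenene titre, probably in part because leftover FPP inhibits mevalonate kinase.

But that requires the promoter to decide how much enzyme meets the substrate. Here a pipette decides, and both tubes get the same active concentration. There is no upstream pathway to inhibit, either.

I expect the same rate within assay error. I'll keep the trc construct, purify as usual, dilute to 100 nM and measure initial rates.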